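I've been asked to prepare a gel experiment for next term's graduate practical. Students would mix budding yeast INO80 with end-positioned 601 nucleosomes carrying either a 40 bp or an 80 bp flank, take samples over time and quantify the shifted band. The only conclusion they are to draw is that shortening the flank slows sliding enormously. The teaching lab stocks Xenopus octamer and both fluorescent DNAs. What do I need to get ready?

My first thought is the histones. Yeast INO80 moves long-flank nucleosomes roughly fiftyfold faster at 10°C when they contain yeast H2A, H2B and H3, and the frog versions also hide its conformational response to ADP/BeFx. If the class were after the enzyme's speed on its natural substrate, or its response to nucleotide, I would be making yeast octamer.

But the students only have to show the effect of flank length. The slowdown from 80 to 40 bp is roughly a hundredfold with either histone source, so the stocked octamer does the job.

First, I'll assemble both DNAs with the same batch of Xenopus octamer by salt gradient dialysis. I'll check on a native gel that each gives a clean nucleosome band with little free DNA.

Second, I'll set up single-turnover reactions with 40 nM INO80 and 10 nM nucleosomes at 30°C, to be started with 1 mM ATP in a buffer containing magnesium. Buffer, temperature and enzyme batch will be identical for the two flanks. Each also gets a tube without ATP, kept for the full duration.

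Third, I'll spread the sampling widely, since one schedule of evenly spaced points cannot cover rates so far apart. I'll rehearse with points from a few seconds to a couple of hours, then choose times that fit the session. Each sample goes into a stop mix of excess ADP and competitor DNA.

Fourth, students will run native gels, divide the shifted signal by the total nucleosome signal in each lane, and fit F(t) = A(1 − exp(−kt)), where A is the plateau and k the rate constant. If the short flank barely reacts, they can compare initial slopes instead.

Their result will be the ratio between the two flanks. I'll book the dialysis equipment and assemble both substrates with the Xenopus stock.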